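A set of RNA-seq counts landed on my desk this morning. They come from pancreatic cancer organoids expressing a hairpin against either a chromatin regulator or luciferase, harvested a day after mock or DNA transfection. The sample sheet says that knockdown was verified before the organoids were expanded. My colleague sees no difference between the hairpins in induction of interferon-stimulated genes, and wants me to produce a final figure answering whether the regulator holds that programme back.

Going straight to gene set enrichment would mean trusting the label "knockdown" on libraries where nobody has checked it. Transfected DNA can bring a silenced transcript partly or wholly back within that day. Flat expression in the luciferase organoids would not reassure me, since recovery can be confined to the silenced line.

So I start with the regulator's own row in the matrix. I will plot its normalised counts for all four groups, relative to mock controls. Then I will extract the knockdown-versus-control log2 fold change within each treatment. Raising 2 to that value gives the fraction remaining, and the hairpin-by-treatment term tests whether it has shifted.

If the fraction approaches 1 in transfected organoids, my legend must say that the experiment cannot answer the question. I will ask for CRISPR knockout organoids, which do not need RNA interference to keep working.

The precedent is thin and covers only mRNA, so I also want blots across the stimulation. If the protein stays down throughout, returning mRNA cannot explain the missing phenotype.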